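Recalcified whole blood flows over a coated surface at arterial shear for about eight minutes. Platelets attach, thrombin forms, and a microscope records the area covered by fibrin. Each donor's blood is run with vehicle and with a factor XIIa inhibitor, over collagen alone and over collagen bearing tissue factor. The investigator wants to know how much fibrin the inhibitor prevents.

Reading only the collagen result could underestimate the inhibitor. If vehicle coverage is V and inhibition removes a fraction f, then Δ = vehicle − inhibited coverage = fV. Collagen alone gives a tiny V, which caps Δ. Immobilised tissue factor raises V without necessarily driving f to zero, so Δ can grow. Therefore, make collagen plus tissue factor the primary surface, and compare each donor's Δ across coatings, reporting baselines. Because findings vary among laboratories, verify that corn trypsin inhibitor reduces fibrin there, and otherwise adjust the tissue factor first.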